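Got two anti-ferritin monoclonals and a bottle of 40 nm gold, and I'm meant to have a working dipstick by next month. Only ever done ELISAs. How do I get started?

Build a wet dipstick first, with one antibody on nitrocellulose, the other on gold, and an absorbent wick on top. Try both orientations, and order backed membrane, wicks and anti-mouse IgG now.

- Adjust gold aliquots to pH 7 to 9 and add about 10 µg of antibody per mL at OD 1. Choose conditions that stay red after adding salt.
- Incubate for 30 minutes, block with 1% BSA, spin at 4,000 g for 20 minutes and resuspend at OD 10.
- Spot 0.5 µL of capture antibody at 1 mg/mL, with anti-mouse above it, and dry at 37°C.
- Stand strips in 50 µL of sample containing 0.1% Tween 20 and 3 µL of conjugate for 15 minutes.

If spots are faint, vary antibody loading and conjugate OD together, both up and down. Excess conjugate may block capture if your antibodies' epitopes overlap, though this varies between assays.

Include blanks and high ferritin, which can read falsely low. Once serum works, dry the conjugate onto glass fibre with 5% sucrose.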